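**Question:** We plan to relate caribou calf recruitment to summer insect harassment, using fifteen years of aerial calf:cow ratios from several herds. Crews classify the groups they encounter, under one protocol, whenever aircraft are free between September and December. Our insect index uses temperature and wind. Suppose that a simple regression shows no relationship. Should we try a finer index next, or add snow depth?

**Best answer:** Look first at your response variable, which comes from whichever animals were findable at varying times. When a sample's membership drifts, it can create a trend or erase one. In ancient dental plaque, a gum bacterium seems to gain virulence genes over time because older samples more often contain a sister species that lacks them.

Your two mingled types are cows with and without calves. Mothers possibly enter visible groups later, so a bad insect year surveyed in December could resemble a good one surveyed in September, and you would discard a real effect.

Observed ratios can go up over autumn although calves are dying, so try survey date next. Fit ratio on day of year and year, with a random herd intercept, separately for growth and decline periods. Check that date doesn't simply track year. With daily slope b, subtract b × (survey day − reference day) from each ratio. Rerun the insect analysis using b and both its confidence limits, even if b is nonsignificant, and include sampling error.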